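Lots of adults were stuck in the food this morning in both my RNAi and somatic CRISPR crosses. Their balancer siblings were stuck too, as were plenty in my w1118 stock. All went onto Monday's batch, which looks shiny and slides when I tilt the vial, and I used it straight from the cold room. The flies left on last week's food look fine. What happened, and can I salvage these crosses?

Monday's food is almost certainly too wet or poorly set, with condensation from the cold room making it worse. Stuck balancer siblings and w1118 rule against your genotypes, and the crosses should be salvageable.

1. Move survivors today onto last week's food or another firm batch at room temperature. Don't bang the vials, as the food may follow. Let the flies walk up, or lift them out with a brush and dry them on tissue.
2. Keep vials with eggs or larvae, pushing in a strip of filter paper to absorb liquid and give them a dry surface. If it's soupy, scoop the larvae onto good food.
3. Reset crosses that lost most of their parents, and back up any precious stocks.
4. Leave a few unused Monday vials at room temperature overnight under gauze. If they dry and hold firm, it was surface moisture. If they still slide, discard the batch and ask the kitchen to check the agar, water and boiling time.

Don't use these vials for survival counts or genotype ratios, because weaker flies drown first. In future, let food warm up and the walls dry before adding flies, and lay vials on their sides until anesthetized flies wake.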